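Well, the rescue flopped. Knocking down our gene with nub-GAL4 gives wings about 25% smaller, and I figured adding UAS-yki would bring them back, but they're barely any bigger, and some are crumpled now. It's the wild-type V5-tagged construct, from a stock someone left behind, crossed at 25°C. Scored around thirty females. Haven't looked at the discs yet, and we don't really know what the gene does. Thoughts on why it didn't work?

My best bet is that the Yki construct isn't supplying much activity. Wild-type Yki is still restrained by Warts, so it can be a weak rescuer, and an inherited stock may not be what its label says. I wouldn't rule out the Hippo pathway yet.

These are the possibilities, in the order I'd consider them:

1. The Yki is too weak, or absent. Cross it to nub-GAL4 alone and stain discs for V5. You should see pouch staining and some overgrowth. If not, get a fresh stock. If it works alone, your knockdown may be keeping it inactive, so try UAS-yki S168A, which largely escapes Warts. Include an 18°C cross, as it can cause severe overgrowth or lethality.
2. Your gene acts in parallel to Yki or downstream of it. If it is needed for translation, TOR signaling or survival, extra Yki may achieve little. Count wing hairs in a fixed area: denser hairs mean smaller cells and suggest a growth or metabolic defect, while normal density means fewer cells. If discs show much cleaved Dcp-1, try rescuing with p35.
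3. The adult wings are hiding a partial rescue. Extra Yki can itself crumple wings, and those measure smaller than they are, so pouch area in wandering larvae is a fairer test. Also check the stock for CyO or other balancers, since some flies you scored may not carry UAS-yki.

I'd next run four genotypes together at 25°C: driver control, RNAi plus UAS-GFP, Yki plus UAS-GFP, and RNAi plus Yki. The GFP keeps GAL4 demand comparable. Stain about 15 discs each for V5, Dcp-1 and Wg to outline the pouch, which should distinguish most of these explanations.

Even a successful rescue could just be two opposing size effects adding up. The more direct test is to drive the RNAi with hh-GAL4 and see whether ex-lacZ falls in the posterior. Confirm the small wing with a second, nonoverlapping RNAi before investing much more.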